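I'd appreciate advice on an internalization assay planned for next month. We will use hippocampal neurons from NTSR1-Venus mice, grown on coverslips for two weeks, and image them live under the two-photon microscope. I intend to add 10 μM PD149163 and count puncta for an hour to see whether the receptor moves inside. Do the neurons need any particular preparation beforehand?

Your usual preparation is fine. Puncta that precede the drug complicate this assay in acute midbrain slices, where recovery in the antagonist SR48692 is worth trying. You are using cultured hippocampal neurons, which start with diffuse fluorescence and clearly internalize NTSR1 with no pretreatment.

Move the coverslips into warm imaging solution, take a starting image, and add agonist or vehicle. Follow the same cells for the hour with fixed settings, count puncta blind, and read an increase over vehicle as agonist-driven internalization.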